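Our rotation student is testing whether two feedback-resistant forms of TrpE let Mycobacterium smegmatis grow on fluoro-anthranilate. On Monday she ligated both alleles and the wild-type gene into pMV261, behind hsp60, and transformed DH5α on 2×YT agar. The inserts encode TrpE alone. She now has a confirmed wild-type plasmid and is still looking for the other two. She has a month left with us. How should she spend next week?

This pattern can arise when DH5α expresses the inserts from hsp60 and only cells with regulated TrpE, or none, survive. Rich agar and a missing partner subunit offer no assured protection, so further minipreps will probably be wasted.

She should religate both variants, desalt, and electroporate straight into M. smegmatis, plating everything on kanamycin. She can then screen by junction PCR and sequence the amplified promoter and full gene, never returning to E. coli. The explanation is thinly documented, but obtaining intact alleles this way would support it.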